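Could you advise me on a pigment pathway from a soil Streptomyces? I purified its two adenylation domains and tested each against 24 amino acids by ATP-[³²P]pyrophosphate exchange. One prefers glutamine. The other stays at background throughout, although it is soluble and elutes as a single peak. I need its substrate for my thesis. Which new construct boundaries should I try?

Keep your present construct for now. Exchange labels ATP only when adenylation reverses, so a working domain that barely runs backwards can look dead. Evidence for this explanation is thin and comes from fungi, but you can test your protein overnight by hydroxylamine trapping, which needs only the forward reaction.

For all 24 candidates, prepare 300 µL containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. After 16 hours at 30 °C, add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Spin, read the supernatant at 540 nm and subtract each substrate's no-enzyme blank. Your provisional substrate is the strongest one clearly above the no-amino-acid control.

Confirm it by intact mass on a construct carrying its phosphopantetheinylated thiolation domain. Use about two equivalents each of amino acid and ATP, since excess can attach several residues and conceal the expected gain of amino acid mass minus 18.01 Da.

Revisit boundaries, folding and panel coverage if trapping also fails.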